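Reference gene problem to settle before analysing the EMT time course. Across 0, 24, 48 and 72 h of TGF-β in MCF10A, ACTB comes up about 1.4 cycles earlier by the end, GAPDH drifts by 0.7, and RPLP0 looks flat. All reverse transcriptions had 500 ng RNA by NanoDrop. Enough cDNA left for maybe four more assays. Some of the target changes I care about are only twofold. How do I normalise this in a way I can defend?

Use the geometric mean of RPLP0 and two newly validated references. At equal input, ACTB rises about 2.6-fold, plausibly as part of EMT, and GAPDH shifts about 1.6-fold, so either could hide or create much of a twofold change. RPLP0 is promising, but NanoDrop can't vouch for RNA integrity or RT efficiency.

1. Reserve cDNA for any outstanding targets, then spend two assays on references from different pathways, such as TBP and PUM1. Check primer efficiency (90 to 110%) on other cDNA first.
2. Run every time point for each gene on one plate, including untreated time-matched controls if you have them, since confluence also changes MCF10A expression.
3. Compare the Cq differences between references. I'd want less than about 0.3 cycles of trend over time. Support this with NormFinder grouped by time point, or geNorm M below 0.5. If one fails, try HPRT1 or keep the agreeing pair.
4. Fix the panel before analysing targets. Subtract the mean reference Cq, which is equivalent to geometric averaging, and do statistics on ΔCq across biological replicates.

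Report why you excluded ACTB and GAPDH, and show that the conclusions hold with each retained reference alone. If none agree, repeat the RT from fluorometrically quantified RNA with a spike-in, and treat twofold changes as provisional until then.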